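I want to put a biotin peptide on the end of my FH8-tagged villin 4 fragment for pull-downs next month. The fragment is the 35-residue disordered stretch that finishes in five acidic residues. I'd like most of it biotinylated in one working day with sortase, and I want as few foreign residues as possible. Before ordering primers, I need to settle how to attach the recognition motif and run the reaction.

I shouldn't rely on disorder here. Placed directly after this acidic end, the motif reacts slowly, leaving ligation unfinished at four hours. One intervening glycine gives over 90% in that time, and two G4S repeats give completion within 30 minutes, using SrtA7M and 200-fold triglycine at room temperature. My partner differs, so I'll check intact masses at 30 minutes and four hours with the biotin peptide at its working concentration. Since native sequence is my priority, I'll order primers that add one glycine before the motif.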